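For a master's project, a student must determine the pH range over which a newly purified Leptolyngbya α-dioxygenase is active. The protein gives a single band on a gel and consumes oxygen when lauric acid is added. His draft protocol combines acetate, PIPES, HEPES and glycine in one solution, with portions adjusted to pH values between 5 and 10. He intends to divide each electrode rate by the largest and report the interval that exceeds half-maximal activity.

Give each pH range its own 0.1 M buffer, leaving out PIPES and HEPES. Acetate serves for 5–6, Tris–HCl for 7–9, and glycine–NaOH for 9–10.

**Question 1. How could the draft give the wrong interval?**

Certain sulfonate buffers, like phosphate, can severely slow α-dioxygenases. Division cancels that loss only if the same fraction is lost at every pH. Otherwise a broad range can shrink to a spike.

**Question 2. How would he learn whether PIPES affects this particular protein?**

Knowledge of the family is sparse, so he should test it directly. He measures a baseline in Tris at pH 7 with substrate and 1% Triton X-100, then adds progressively more PIPES while matching pH and ionic strength. A concentration-dependent loss exceeding replicate variation disqualifies it.

**Question 3. What should he do if Tris and glycine disagree at pH 9?**

After verifying both reactions' actual pH, he should attribute the gap to the buffers and show both values on separate curves. Averaging would hide the effect and could shift his half-maximal boundary.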